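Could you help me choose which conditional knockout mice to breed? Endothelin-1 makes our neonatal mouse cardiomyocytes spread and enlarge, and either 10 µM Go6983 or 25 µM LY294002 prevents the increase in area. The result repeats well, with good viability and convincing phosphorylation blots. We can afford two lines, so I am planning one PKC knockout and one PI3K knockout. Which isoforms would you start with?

Hold the breeding until both kinases are corroborated. These drugs reportedly share effects on L-type calcium channels, which cardiomyocytes have, so both lines could chase one off-target despite your repeats, viability and blots.

First, try an unrelated PKC inhibitor and replenished wortmannin at up to 1 µM, verifying sustained kinase suppression. Include PMA alone for sufficiency, and titrate nifedipine and diltiazem against endothelin. Pursue isoforms only where independent perturbations agree. If enlargement survives kinase suppression but yields to both blockers, fund channel knockdown and calcium entry measurements before any mice.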